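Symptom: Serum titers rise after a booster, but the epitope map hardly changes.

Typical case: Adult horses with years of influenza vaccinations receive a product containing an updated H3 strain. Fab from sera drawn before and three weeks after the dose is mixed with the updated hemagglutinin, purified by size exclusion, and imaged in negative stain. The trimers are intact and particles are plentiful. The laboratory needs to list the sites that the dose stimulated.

The usual practice is to map against the vaccine hemagglutinin alone, which can miss recalled antibodies. Memory B cells raised by an earlier strain grip the new one with many receptors at once, so weak binding can activate them. A single Fab lacks that support and may fall off during purification. Adding Fab or incubating longer will not stop this.

Remedy:

1. Use the vaccination records to choose older hemagglutinins, and express them as trimers.
2. Complex both bleeds with each older trimer and the updated one. Use separate tubes, since the strains look alike in stain.
3. Keep the delay from column to grid short and equal.
4. Compare the bleeds within each antigen. Without its own baseline, an older antigen cannot distinguish boosting from existing immunity.
5. List every site that appeared or increased on any antigen.

Evidence for such misses is limited, and loss during purification remains an untested explanation. Check sites found only on older trimers by competition assays on paired sera, and call unseen sites undetected.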